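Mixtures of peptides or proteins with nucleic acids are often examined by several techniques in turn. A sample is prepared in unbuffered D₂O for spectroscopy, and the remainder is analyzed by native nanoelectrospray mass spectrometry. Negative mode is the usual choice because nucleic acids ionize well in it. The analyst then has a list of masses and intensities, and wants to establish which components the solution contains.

Run a matched sample in H₂O before declaring any peptide or protein absent. Allowing for deuterium mass shifts is insufficient, because D₂O can nearly erase the negative-ion signals of these molecules, apparently by spreading them over many sodium adducts. RNA, neutral polysaccharides and extremely acidic proteins largely escape, so the spectrum can still look healthy.

Prepare replicate aliquots at 0, 10, 25, 50 and 90% D₂O, holding concentration and emitter size constant. Record both polarities from each emitter without retuning. For every component and polarity, divide the strongest peak's signal-to-noise in H₂O by that in D₂O. A much larger quotient in negative mode, together with growing sodium adduction, indicates suppression by the solvent.

To recover part of the signal, use emitters with openings near 1 µm, add ammonium acetate, or apply in-source activation, which may also dissociate complexes. Build the inventory from both solvents and polarities, and measure proportions by quantitative NMR, since peptide can mask RNA in H₂O. The evidence covers few analytes, so check each new system.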